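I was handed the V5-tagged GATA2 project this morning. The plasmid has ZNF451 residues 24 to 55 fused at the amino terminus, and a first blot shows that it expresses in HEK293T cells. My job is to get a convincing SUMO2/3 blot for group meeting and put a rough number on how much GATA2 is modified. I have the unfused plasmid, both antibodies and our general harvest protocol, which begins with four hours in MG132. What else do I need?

That first protocol step is the one to drop. I would normally want to protect conjugates from the proteasome, but with this module the inhibitor can cost me signal. SUMO2/3 gets stuck on other proteins and the free pool shrinks. That probably matters because the module uses two SUMOs at once, one being transferred and one behind the E2. My main plates will get no MG132.

I also have cloning to do. The negative control must have both SUMO-interacting motifs mutated, or it may keep working in cells. For calibration, I need a noncleavable linear GATA2-SUMO2 with the same tag.

I'll express those two, the fusion and unfused GATA2 for 24 to 48 hours. An extra fusion well gets 5 µM ML792 for the final four hours, which should erase real conjugates by blocking the SUMO E1.

For harvest, I'll make cold Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide. I could miss the modification in straight lysate, so I'll pull down V5 before probing for V5 and SUMO2/3. SUMO2/3 over V5 gives me R, and dividing by the standard's R gives my rough fraction. It will read high if molecules carry several SUMOs.

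Could GATA2 be an exception? Yes, especially if SUMO sends it for degradation. There is little evidence to go on, and other groups' results are mixed. I'll check on a separate plate with vehicle, MG132, cycloheximide and both, starting the cycloheximide 30 minutes ahead at 30 µg/mL. I need R, total fusion, ubiquitin conjugates and free SUMO2/3, so the gel must hold on to small proteins. If R and free SUMO sink while the fusion level holds, I'll suspect depletion, once I've looked for conjugates in the pellet. MG132 goes back in only if it actually gives me more signal.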